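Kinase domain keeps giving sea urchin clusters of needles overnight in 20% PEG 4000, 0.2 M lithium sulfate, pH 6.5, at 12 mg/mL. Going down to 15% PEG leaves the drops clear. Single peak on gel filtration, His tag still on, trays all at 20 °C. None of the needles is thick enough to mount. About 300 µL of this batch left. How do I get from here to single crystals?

Microseed into the gap between 15 and 20% PEG. Overnight urchins mean that supersaturation is too high, and your clear drops may well support slow growth once they are given a nucleus.

Crush a few clusters in 50 µL of the 20% reservoir with a seed bead, then make tenfold dilutions in the same solution down to 1 in 100,000. Set up 14, 15, 16, 17 and 18% PEG against four of the dilutions, using 1 µL protein, 0.8 µL reservoir and 0.2 µL seeds. That costs only 20 µL of protein. Showers mean you need fewer seeds, fresh clusters mean less PEG, and drops still clear after a week need more of either. You can also streak seed your existing 15% drops today. Freeze the seed stock and spare protein in small aliquots, testing one protein aliquot first.

If you get single but thin needles, the crystal habit needs changing. Add a ligand first, because kinases often crystallize better with the lobes held still. Use a known inhibitor at two to three times the protein concentration, or 2 mM AMP-PNP with 5 mM magnesium chloride. Then, still seeding, try pH 6 to 8, a tray at 4 °C, protein at 6 to 8 mg/mL, and additives such as 5% glycerol or ethylene glycol. Putting concentrated seeds into a couple of sparse matrix screens is the best way to find another crystal form, and takes about 20 µL per plate with a robot.

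Should needles persist, cleave the tag from about 100 µL, if there is a protease site, and rescreen with seeds. Check the intact mass too, since mixed phosphorylation is invisible on gel filtration. Phosphatase treatment followed by ion exchange would address that in the next prep.

Don't discard the thin ones along the way. A needle only 5 to 10 microns thick, picked up on a mesh, can give a dataset by helical collection on a microfocus beamline.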